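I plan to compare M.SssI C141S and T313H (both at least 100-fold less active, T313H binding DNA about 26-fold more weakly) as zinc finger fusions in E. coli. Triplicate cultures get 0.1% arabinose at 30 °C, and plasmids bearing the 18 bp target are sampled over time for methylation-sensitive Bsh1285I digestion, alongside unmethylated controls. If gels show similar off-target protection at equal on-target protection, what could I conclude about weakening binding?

Comparing at equal on-target protection is the useful part of your design, because it largely removes differences in expression and residual activity. A slower enzyme cannot appear more specific simply because it has methylated less.

One risk is saturation. If both variants are compared only after the target is fully protected, equal bands could conceal different amounts of methylation activity. Your time course, with enzymes this weakened, should provide partially protected samples, so use those. Another is that incomplete digestion could mimic off-target protection, but complete cutting of the unmethylated controls would make that unlikely. Gels could miss a small improvement, although a severalfold gain should be visible.

You could reasonably conclude that the roughly 26-fold weaker binding of T313H gives no appreciable specificity advantage over C141S under these conditions. That makes mechanistic sense, since weaker binding can slow methylation by both target-bound and free fusion protein, leaving their ratio little changed. Keep the conclusion to these fusions, this expression level and the plasmid sites that Bsh1285I reports. Because the substitutions also affect catalysis differently, it would not show that affinity never matters, but it would show that weakening it this way did not improve targeting.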